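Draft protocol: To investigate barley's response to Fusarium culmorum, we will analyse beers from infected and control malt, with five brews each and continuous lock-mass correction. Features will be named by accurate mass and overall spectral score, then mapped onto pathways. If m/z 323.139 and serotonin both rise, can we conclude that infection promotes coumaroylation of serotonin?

Comments: Instrument drift is the obvious concern, but the lock mass handles it. The weakness is that a structure is being inferred largely from size. Things of equal size are indistinguishable on that evidence, and the anticipated one gets the credit. On nonreducing leaf blots, background that is probably on Rubisco can likewise pass for a protein complex of the predicted mass.

Here an isomer would be mapped as coumaroylserotonin, giving false support to that reaction. In this beer, despite the serotonin rise and spectral resemblance, the feature yields cinnamoyl at 131.050 instead of coumaroyl at 147.044. Its extra oxygen belongs to the amine half. Amend the protocol as follows.

1. Read the acyl ion in the beer's own spectrum.
2. Subtract it from the precursor. Expect a loss of 192.090, whereas serotonin would give 176.095.
3. Spike in authentic coumaroylserotonin and look for a separate peak.
4. Report a putative oxygenated cinnamoyl-serotonin derivative, and leave it off the coumaroylation pathway.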